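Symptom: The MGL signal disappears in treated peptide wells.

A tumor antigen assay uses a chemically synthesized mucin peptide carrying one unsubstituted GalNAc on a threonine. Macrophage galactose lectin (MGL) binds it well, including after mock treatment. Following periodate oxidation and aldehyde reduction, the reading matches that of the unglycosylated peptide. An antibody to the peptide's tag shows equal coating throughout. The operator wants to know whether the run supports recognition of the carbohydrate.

Periodate cleaves sugars only where they have suitable neighboring groups, normally a pair of adjacent free hydroxyls. In a large, mixed glycan population, some residues lack that pair and survive. If they lie beneath outer sugars that are damaged, they may become more accessible. This is a possible reason why MGL binding to a complex glycoprotein can increase after oxidation.

The peptide in this assay has just one sugar, and that GalNAc is unsubstituted. Its hydroxyls at positions 3 and 4 are free, so periodate cleaves the very part that MGL uses for calcium-dependent binding. Only threonine lies underneath, leaving no resistant inner glycan to expose.

No corrective action is needed. Use the oxidized wells as the negative control, subtract the unglycosylated peptide reading from each condition, and compare oxidized with mock-treated wells. Equal tag signals show that the loss is not due to missing peptide. Accept the run, and report that MGL binding requires the intact GalNAc.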